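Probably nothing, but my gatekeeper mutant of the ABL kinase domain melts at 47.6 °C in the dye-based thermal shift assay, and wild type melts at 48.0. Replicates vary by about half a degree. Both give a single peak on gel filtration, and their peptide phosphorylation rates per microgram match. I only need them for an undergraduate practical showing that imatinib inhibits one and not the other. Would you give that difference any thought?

No, I wouldn't. A 0.4 °C gap is within your replicate scatter, and even if it were real, it would be a trivial change for a point mutant. Single gel filtration peaks and matching activity tell you that both proteins are well behaved, and both melt far above the temperature of a bench assay.

I'd spend the time on one run of the practical exactly as the students will do it. Assuming the mutant is T315I, 1 to 10 µM imatinib should strongly inhibit wild type while leaving the mutant largely untouched. Preincubate for about ten minutes, run at room temperature or 30 °C, and keep ATP modest if your readout allows, around 10 to 100 µM, because imatinib competes with it. Give each group a matched DMSO control for each protein and a no-enzyme blank, and pick a reaction time well within the linear range so that slow pipetting won't blur the contrast.

Freeze both proteins in single-use aliquots and hand them out on ice, with a few spares. Your preps are ready to use.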